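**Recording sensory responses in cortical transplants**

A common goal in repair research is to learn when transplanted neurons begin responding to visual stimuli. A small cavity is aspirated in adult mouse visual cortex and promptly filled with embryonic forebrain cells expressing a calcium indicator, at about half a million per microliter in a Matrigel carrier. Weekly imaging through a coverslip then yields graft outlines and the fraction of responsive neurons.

Comparable recordings require grafts that consistently meet the host. Suspend the cells in one volume of cold Matrigel plus four of medium, and allow 10-30 minutes for setting. Although probably below the conventional protein threshold for firm gels, this mixture holds dense cells in a cavity. Strengthening it to 1:3 or 1:2 invites variable size and border gaps, which could be mistaken for slow functional integration. Diluting to 1:5 sacrifices size but may improve vascularization. Experience varies among laboratories, so check two-week histology at 1:3, 1:4 and 1:5 before recording.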